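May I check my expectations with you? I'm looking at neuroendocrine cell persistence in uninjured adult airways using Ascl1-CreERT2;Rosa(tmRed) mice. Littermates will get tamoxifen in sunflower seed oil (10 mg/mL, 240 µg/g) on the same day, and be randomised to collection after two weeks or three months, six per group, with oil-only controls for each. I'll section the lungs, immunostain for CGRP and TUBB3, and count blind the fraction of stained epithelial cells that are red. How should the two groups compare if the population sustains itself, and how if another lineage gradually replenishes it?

Let's draw two bars, the red fraction at two weeks and at three months, and imagine that we drew the wrong conclusion even though the oil controls were clean. Which step could have fooled us?

We might first blame incomplete recombination, since oil controls say nothing about how many cells tamoxifen missed. But the two-week group measures exactly that. If we label 70%, the other 30% are unlabelled residents, and they should maintain themselves just as their red neighbours do. To fake replacement, the missed cells would have to systematically outgrow or outlast the labelled ones, which is unlikely in a quiet, uninjured airway. We therefore compare against the measured baseline, never against 100%.

Now suppose we wrongly concluded that there was no replacement. A large tamoxifen dose in oil can linger, labelling newcomers as they switch on Ascl1, and oil controls cannot see that either. However, exposure from a single dose should have largely faded by two weeks. Any remaining tail would have to label enough cells to offset roughly eleven weeks of dilution. With Ascl1-positive residents already exposed to the peak dose and few new cells arriving, that effect should be small.

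So we can keep the design. If the population sustains itself, the red fraction among CGRP- and TUBB3-stained epithelial cells should be about the same at both times, with oil controls near zero. If an unlabelled lineage replenishes it, the fraction should fall. For illustration, replacing a fifth of the cells would take 70% down to 56%. A flat result is the likelier one, given how slowly these cells turn over. We would read it as no appreciable outside contribution over this interval, whether the cells divide or simply live a long time.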